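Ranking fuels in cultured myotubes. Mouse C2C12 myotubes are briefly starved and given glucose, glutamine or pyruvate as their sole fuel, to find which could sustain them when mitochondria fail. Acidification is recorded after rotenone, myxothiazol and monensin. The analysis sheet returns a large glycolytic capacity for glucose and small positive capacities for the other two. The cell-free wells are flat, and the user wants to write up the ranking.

A quick write-up would wrongly credit glutamine and pyruvate with supporting glycolysis, and might overstate the glucose figure too. This drug combination can leave a signal of unknown origin in sugar-free cells. Flat blanks do not exclude it, and correcting for CO₂ removes nothing when respiration is blocked.

Treat those two groups as measurements of the assay's floor.

1. Confirm that their starvation, injections and timing matched the glucose group. A zero reading before injection does not rule out a floor afterward.
2. Divide each background-subtracted rate by its own medium's buffering power, convert at one ATP per proton, and normalize to protein.
3. List the glucose capacity G, each apparent sugar-free capacity B, and B/G. A ratio somewhat under a fifth is plausible, but is not established for myotubes.
4. Show G − B per independent experiment as a sensitivity check, and redo totals without B.

Before adopting the subtracted value, compare acid with lactate in glucose and glutamine wells. Agreement in the glucose wells argues against subtraction, while excess acid near B supports it.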